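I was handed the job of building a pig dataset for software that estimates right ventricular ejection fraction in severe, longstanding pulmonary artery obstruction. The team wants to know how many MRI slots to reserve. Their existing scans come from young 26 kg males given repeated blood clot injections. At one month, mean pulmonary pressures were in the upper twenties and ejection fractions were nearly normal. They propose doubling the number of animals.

First I must change the embolic material to 15 cm strands of sterile size 0 silk. Clot dissolves, so doubling the animals would just buy more nearly normal hearts. Beads would land too distally, and I cannot count on chopped thread. Long silk makes lasting central plugs by itself.

I will schedule three weekly sessions, going left, right, left and sparing the right cranial lobe. Each should take 15–30 strands, forcefully flushed one by one from a 10 mL saline syringe through a long 6 Fr sheath.

We will monitor pressure on room air at normocapnia and stop above pulmonary means of 40, 45 and 50 mmHg in turn. Falling output, a systemic mean below 60 mmHg or full occlusion overrides those targets. I still need to allow for deaths.

Scans belong four weeks after the final session, when I expect roughly 50 mmHg and ejection fractions around 35%, without overt failure. Those expectations rest on little evidence, so I will check a few pigs and use their variability to set the booking.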